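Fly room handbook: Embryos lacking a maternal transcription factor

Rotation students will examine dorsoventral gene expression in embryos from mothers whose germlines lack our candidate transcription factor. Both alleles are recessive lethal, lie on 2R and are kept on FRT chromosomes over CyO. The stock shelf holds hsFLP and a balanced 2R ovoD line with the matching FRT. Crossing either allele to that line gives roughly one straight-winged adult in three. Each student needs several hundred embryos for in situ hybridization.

Use standard ovoD selection. It fails when the ovoD chromosome is lethal over the mutation, as with grainyhead, but our alleles give the expected third of non-balancer adults.

1. Cross hsFLP; FRT mutant/CyO virgins to ovoD males, because ovoD females are sterile.
2. Heat-shock the larvae to induce germline recombination.
3. Mate the straight-winged daughters, since they carry both FRT chromosomes.
4. Keep unshocked sisters to confirm that ovoD blocks laying.
5. Fix embryos in bulk without sorting, because only germ cells that have lost ovoD complete eggs.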